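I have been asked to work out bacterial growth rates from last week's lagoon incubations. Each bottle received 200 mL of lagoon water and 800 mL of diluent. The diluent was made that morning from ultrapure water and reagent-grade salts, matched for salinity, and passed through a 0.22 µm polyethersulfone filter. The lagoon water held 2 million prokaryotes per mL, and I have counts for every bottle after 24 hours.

Filtered coastal seawater normally keeps about a tenth of its prokaryotes, because small cells, from a distinctive mix of taxa, slip through 0.22 µm membranes. Had the diluent come from the lagoon, I would add those cells to my starting estimate.

This diluent was freshly made from salts and ultrapure water, though, so there was no marine community to pass through. Ordinary dilution arithmetic holds. I will use N₀ = 0.2 × 2 million = 400,000 cells per mL and calculate each bottle's net growth as ln(Nₜ/400,000) over one day.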